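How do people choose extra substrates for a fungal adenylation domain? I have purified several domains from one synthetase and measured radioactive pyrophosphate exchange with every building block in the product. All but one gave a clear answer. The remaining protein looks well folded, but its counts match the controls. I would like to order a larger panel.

The telling detail is that all your negative results come from an assay that labels ATP only when adenylation runs backwards. An effectively irreversible domain would look like this even with the right substrate. Nobody knows how often that happens, but you can test your existing panel by hydroxylamine trapping, which detects forward activation.

Mix 10 µM protein, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. After 16 hours at 30 °C, add one volume of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Centrifuge, measure absorbance at 540 nm and subtract each substrate's enzyme-free blank. Your candidate is the strongest one clearly above the no-amino-acid control. Substrates that are already hydroxamates bind iron, so test those by mass spectrometry.

Verify loading onto the phosphopantetheinylated thiolation domain by intact mass. Some modules attach several residues, so use roughly two equivalents of amino acid and ATP to expose single loading. Go shopping only if both screens fail.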